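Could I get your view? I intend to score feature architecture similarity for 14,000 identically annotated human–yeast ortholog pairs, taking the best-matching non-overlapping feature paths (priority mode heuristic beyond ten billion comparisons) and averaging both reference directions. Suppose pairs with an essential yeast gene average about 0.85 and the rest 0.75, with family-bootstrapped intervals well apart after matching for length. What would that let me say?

The score compares the domains and other features of two proteins by their presence, copy number and position. Where annotations overlap, the algorithm picks the non-overlapping path through each protein that gives the best match. The comparison is directional, so averaging both directions lets a feature missing from either partner count against the pair.

The one step I'd pause over is priority mode, since it resolves feature types in turn and can miss the best overall path. That would push scores down, and it could create a gap if it mostly affected your nonessential pairs. But reaching ten billion comparisons takes many overlapping alternatives, as in large, repeat-rich proteins, so most human–yeast pairs should be searched exhaustively. Even when the heuristic runs, it still looks for matching features, and the alternatives are often just different annotations of the same region. As a rough illustration, if it affected 5% of the nonessential pairs, cost each a hefty 0.2 and spared every essential pair, it would account for only 0.01 of your 0.10 difference. Matching for length also makes such a lopsided split less likely. I don't see it changing your result.

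So you could say that human–yeast ortholog pairs with an essential yeast gene have more similar annotated feature architectures, by about 0.10 on average, than other pairs of comparable length. Identical annotation makes the scores comparable, and bootstrapping by family keeps large sets of related pairs from giving you false precision. I'd report both means and the bootstrap interval for their difference.

This is an association, and it fits the idea that essential proteins are under stronger constraint against gaining, losing or rearranging features. For the paper, I'd write that essentiality in yeast is associated with greater conservation of feature architecture between yeast and human.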